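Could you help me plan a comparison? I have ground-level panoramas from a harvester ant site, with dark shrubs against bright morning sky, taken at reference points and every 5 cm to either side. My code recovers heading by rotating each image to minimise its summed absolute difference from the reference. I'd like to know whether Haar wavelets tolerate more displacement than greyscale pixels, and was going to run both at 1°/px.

First give the pixels a fair chance. Bright sky probably makes them match shifting nearby silhouettes, while wavelet details discard uniform sky automatically. Choose a sky threshold from your histogram, check that it spares bright ground, and zero the sky in both views, keeping other intensities. Confirm that skyline contrast drops. At your resolution, this alone can put pixels ahead of wavelets. Report both pixel versions, and credit wavelets only if they beat the masked one. Also try 0.5°/px, since their advantage depends on fine detail. The evidence is mainly simulated, so measure your own ranking.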